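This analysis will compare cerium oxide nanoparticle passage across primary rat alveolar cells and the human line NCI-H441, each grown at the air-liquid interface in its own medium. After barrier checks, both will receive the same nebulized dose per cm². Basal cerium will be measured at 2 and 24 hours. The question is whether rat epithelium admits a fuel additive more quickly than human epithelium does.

Surface liquid depth will be established before any species comparison. Equal doses per area start more dilute and farther from the cells under deeper liquid, and cultures can differ greatly: MLE-12 can carry about 70 µm and A549 under 10 µm. Depth is the likely cause of MLE-12's early lag with 18 nm gold, but whether cerium oxide or these cells behave similarly is unknown.

Just before exposure, we will pipette the liquid from about ten spare inserts per culture. Depth in µm equals ten times the volume in µL divided by the area in cm². Values below about 10 µm will be reported as upper bounds.

If depths match, we will seek other explanations for any early difference. If they differ, we will top up the shallower culture to match and compare its two-hour passage with and without the addition. No change will direct us to the cells, secretions or coating. If the addition produces a lag, we will try equalized depths, check whether the gap actually closes, and withhold any species claim until then.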